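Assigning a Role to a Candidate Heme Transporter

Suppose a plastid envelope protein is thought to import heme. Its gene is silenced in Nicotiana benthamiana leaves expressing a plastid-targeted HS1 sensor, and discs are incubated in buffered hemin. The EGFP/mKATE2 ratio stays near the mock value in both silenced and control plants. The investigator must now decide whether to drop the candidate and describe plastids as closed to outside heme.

An import assay is meaningful only if its substrate reaches the cytosol. Hemin applied to discs without surfactant may produce no detectable signal even there, probably because the tissue absorbs little. Neither conclusion is yet justified.

First establish that cytosolic and plastid sensors respond to internally made heme. Incubate discs of matched leaf age with the precursor 5-aminolevulinic acid (0, 0.5, 1 and 2 mM in 20 mM Tris, pH 7.4) for about 24 hours in darkness. Separately, inhibit synthesis with gabaculine (0, 125, 250 and 500 µM) for 24 hours. Since heme quenches EGFP, the precursor should depress the ratio and the inhibitor should elevate it. Mitochondria behave likewise, whereas nuclei change little.

These controls validate the sensors but do not measure import. Before comparing silenced and control plastids, require hemin to lower the cytosolic ratio against a matched vehicle control. Surfactants remain an untested remedy, and extracts cannot separate surface-bound from internalized hemin. Laboratories report differing outcomes, so verify delivery in the tissue at hand.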